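A detection rule fitted to familiar specimens fails selectively. It misses real cases that are small or oddly formed, and their absence then passes for biology.

Single mammary cells grown in gel are often scored as progenitors only if they make a visible organoid. Some make clones too small to see, so a population with small clones seems to have fewer progenitors. Replating every well, including the apparently empty ones, reveals them.

The junction protein claudin-23 can run at several times its expected size on blots of colon cells, probably because it remains in assemblies. A membrane trimmed to the expected size then suggests that it is absent. In both cases, size disqualifies something real before anyone tests it.

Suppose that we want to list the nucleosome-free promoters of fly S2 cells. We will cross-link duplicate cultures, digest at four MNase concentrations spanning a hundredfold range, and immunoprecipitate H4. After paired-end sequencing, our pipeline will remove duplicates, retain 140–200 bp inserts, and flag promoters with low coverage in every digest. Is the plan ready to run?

It needs one change. The insert window acts like the visibility threshold or the trimmed membrane, and the overlooked specimens are fragile nucleosomes. MNase cuts these internally even in the lightest digest, so their promoters will be wrongly listed as free.

The blot can be rescued by viewing the whole lane, but a profile of all fragment sizes will not work here. Short fragments may make up only a few percent of a light digest, and intact nucleosomes drown them out.

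Instead, split each digest into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary lies just below the mononucleosome peak. Convert each class to counts per million of its own total. Call candidates from the lightest digest's short fragments, and accept them as fragile only if their signal fades with heavier digestion.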